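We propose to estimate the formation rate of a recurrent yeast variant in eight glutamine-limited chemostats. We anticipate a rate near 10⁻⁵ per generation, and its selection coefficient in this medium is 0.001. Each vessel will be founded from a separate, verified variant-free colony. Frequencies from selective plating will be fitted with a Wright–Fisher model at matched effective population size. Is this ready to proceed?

Review. A shared stock already carrying the variant would be the usual objection, but separately verified founders answer it.

I paused instead over the use of an idealised population to represent a continuous culture. Whatever such an idealisation gets wrong tends to be transferred to the fitted parameters, even when the curves agree. For chemostat variants with an advantage near 0.1, timing errors in the sweep are absorbed by the formation rate, which Wright–Fisher overstates three- to fivefold.

That bias, however, belongs to strong selection. This variant's advantage is a hundred times smaller, and at 0.001 Wright–Fisher performs about as well as an explicit chemostat model. The simpler analysis is therefore appropriate. I recommend running the plan as written, fitting each vessel separately and reporting the rates without a correction factor.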